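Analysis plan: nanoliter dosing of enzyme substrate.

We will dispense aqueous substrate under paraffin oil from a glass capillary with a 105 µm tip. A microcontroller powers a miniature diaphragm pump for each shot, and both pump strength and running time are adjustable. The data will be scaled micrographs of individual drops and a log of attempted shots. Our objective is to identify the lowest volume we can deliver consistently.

The natural first choice is gentle pressure, but expect that to roughly double the minimum. A weakly driven pump probably builds pressure too slowly to overcome the tip's capillary resistance reliably during brief shots.

We will therefore begin at maximum pressure and 10 ms, without a restrictor, and descend in 1–2 ms steps. Replicate diameters will give volumes through V = πd³/6. We will select the shortest duration before misses appear or variability jumps. Because the anticipated 25 nL rests on limited evidence, new drops will verify our selection.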